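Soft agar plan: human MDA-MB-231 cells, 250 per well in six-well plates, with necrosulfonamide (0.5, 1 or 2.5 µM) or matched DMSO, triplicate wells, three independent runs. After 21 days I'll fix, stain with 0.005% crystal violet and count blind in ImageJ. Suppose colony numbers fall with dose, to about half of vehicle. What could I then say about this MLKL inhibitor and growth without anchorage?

If I picture myself as one of these cells, I am trypsinised, mixed into warm agar and then held alone in a gel for three weeks. Any heat shock is brief and shared with my vehicle-treated neighbours. Could I reach the plastic and attach? With the usual solid base layer, that is unlikely, and a flat patch would look quite different from a suspended colony. So I am still without anchorage when counted.

Meanwhile, necrosulfonamide diffuses to me within hours. My MLKL is human, so it has the cysteine that the drug modifies. The drug might fade between feeds, but that would tend to weaken the effect. It can also react with other proteins, and I might die or divide slowly just as readily on plastic. That is plausible at micromolar doses, but it changes only the explanation for my failure to make a colony.

I could therefore say that necrosulfonamide dose-dependently reduces anchorage-independent colony formation by MDA-MB-231 cells, to about half of vehicle. To call the effect specific to anchorage loss, I would need a parallel attached colony assay, and to attribute it to MLKL, I would test the drug in MLKL-knockout cells.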